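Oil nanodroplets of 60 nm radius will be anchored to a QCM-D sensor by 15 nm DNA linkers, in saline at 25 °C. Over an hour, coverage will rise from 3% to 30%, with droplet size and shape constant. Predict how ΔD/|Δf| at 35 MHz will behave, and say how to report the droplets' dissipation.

**Model answer.** The divisor will grow greatly during the measurement, and a divisor that grows disproportionately lowers a ratio without any change in the specimen. Thus a yeast protein can seem to lose its hold on DNA merely because the control signal used for normalisation has increased.

For tethered vesicles, |Δf| is linear in coverage, but ΔD follows approximately coverage^0.85. Droplets probably do the same, so their ratio should fall about 30%, which could be mistaken for flattening.

No low-coverage plateau is expected, so the linear extrapolation used for directly adsorbed particles would give a window-dependent answer. Test the prediction by plotting log ΔD against log |Δf|. If the slope is near 0.85, report a = ΔD/|Δf|^0.85, checking that it stays flat throughout binding.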